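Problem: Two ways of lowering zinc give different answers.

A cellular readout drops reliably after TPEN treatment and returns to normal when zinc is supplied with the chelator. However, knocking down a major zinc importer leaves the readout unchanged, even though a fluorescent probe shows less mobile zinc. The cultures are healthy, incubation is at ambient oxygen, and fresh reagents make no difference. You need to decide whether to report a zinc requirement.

TPEN depletes copper as well as zinc in oxygenated cultures. It can remove even strongly bound Cu(I), which becomes trapped on oxidation to Cu(II). Because zinc ties up the chelator, your rescue would also succeed for a copper-dependent readout.

To check, obtain PSP-2, a selective Cu(I) chelator that penetrates cells, and load a portion with Cu(I) at a 1:1 molar ratio. Find doses that preserve viability for both forms. Then repeat the assay with vehicle, TPEN, free PSP-2 and loaded PSP-2 in parallel. If you have enough cells, measure their metals by inductively coupled plasma mass spectrometry.

If free PSP-2 alone matches TPEN, copper is implicated and could explain the disagreement. Do not credit the TPEN effect to zinc.

If neither form acts, verify that free PSP-2 lowered copper. If it did, consider incomplete zinc depletion by the knockdown, or removal of manganese or iron by TPEN. Try a stronger transporter manipulation with zinc imaging before reporting.

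If the loaded form also acts, look for toxicity or another effect independent of metal removal.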